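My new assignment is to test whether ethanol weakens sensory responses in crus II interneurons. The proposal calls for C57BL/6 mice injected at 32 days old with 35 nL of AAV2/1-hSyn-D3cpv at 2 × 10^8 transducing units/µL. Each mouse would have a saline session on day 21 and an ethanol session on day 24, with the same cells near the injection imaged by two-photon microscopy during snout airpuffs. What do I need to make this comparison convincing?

Those dates are too late. The cells will be ready by days 3–4 and usable to about day 6, with blebbing and death afterward. Nobody has pinned down when responses deteriorate, since the evidence is visual, but I could end up blaming ethanol for a failing preparation.

I'll pilot this batch in two or three mice at full strength and two or three at one tenth, taking stacks every 2–3 days from day 3 through day 27. An undamaged full-strength group would rescue the original dates. If only the diluted group is healthy and adequately bright, I'll dilute.

Otherwise, I'll give 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus, and mount the window 24 hours afterward. That should hold off damage enough to image until about day 12.

My schedule, which has yet to be tried, is habituation before surgery and sessions on days 5 and 8. I'll counterbalance treatment order, average about 40 awake trials per session, and require bleb-free baskets on day 11. If piloting with mannitol shows earlier damage, I'll finish 2–3 days before it.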